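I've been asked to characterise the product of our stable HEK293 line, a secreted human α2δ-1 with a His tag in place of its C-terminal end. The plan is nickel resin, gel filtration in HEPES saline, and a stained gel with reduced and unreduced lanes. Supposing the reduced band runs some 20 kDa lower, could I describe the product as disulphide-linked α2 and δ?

I'd be claiming that something had left without having followed it. All I'd have seen is faster travel, and a chain can change speed in a gel with every residue still attached. Here the supposed leaver is δ, so I'd risk calling a single chain two.

In fact, this soluble form is known to drop that far on reduction even when little of it is cleaved. The behaviour is unexplained, and it means that a shift of the right size in the right direction wouldn't justify my description.

So I'll follow the C-terminus with an anti-His blot. A strong reduced main band, with only a faint one near 25 kDa, would suggest minor cleavage. I'll also get desalted samples weighed by MALDI-TOF, with and without overnight treatment in 10 mM DTT at 4 °C. I'll write "two chains" only if the main species loses both its tag and roughly 11 kDa plus glycans.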